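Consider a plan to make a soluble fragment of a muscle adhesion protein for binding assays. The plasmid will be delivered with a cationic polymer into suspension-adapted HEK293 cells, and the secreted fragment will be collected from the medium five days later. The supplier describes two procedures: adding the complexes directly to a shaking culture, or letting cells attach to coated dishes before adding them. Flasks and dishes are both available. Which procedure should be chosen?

Adding the complexes to the shaking culture is the right choice. The way to decide is to ask what the cells must do after they have taken up the DNA.

Transfection in suspension can cause trouble when the cells are myoblasts that must then settle, make contact and fuse into myotubes. In C2C12 myoblasts, doing it with a polymer reagent can leave many rounded cells and a few small myotubes that express weakly. For that kind of work, one starts with an attached, nearly confluent layer and keeps it well covered with transfection solution.

Here the protein comes from muscle, but the host is a suspension-adapted HEK293 line. These cells normally grow unattached, and they make the fragment without differentiating or fusing. There is no fusion step to protect, and moving them into dishes would add handling while limiting the size of the culture.

Prepare the complexes at the supplier's recommended ratio, add them to healthy, actively growing cells in the shake flask, and collect the medium on day 5 as planned.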